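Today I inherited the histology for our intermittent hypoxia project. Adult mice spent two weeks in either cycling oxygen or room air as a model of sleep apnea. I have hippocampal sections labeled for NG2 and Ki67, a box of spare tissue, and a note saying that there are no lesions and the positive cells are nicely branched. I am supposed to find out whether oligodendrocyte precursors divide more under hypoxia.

I should restain both groups with Iba1, NG2 and Ki67 together before calling anything a precursor. The note cannot settle identity, because microglia in undamaged-looking tissue can divide, keep their branches and label for NG2. Skipping vessels only rids me of pericytes.

What worries me is an unequal error. Dividing microglia climb something like eightfold in young adult rats a week after 10 Gy. I don't know whether hypoxia does that in mice, so I need to measure the overlap here.

I'll take confocal planes about 0.5 µm apart and insist on signal around each Ki67+ nucleus. Anything Iba1+ goes under microglia/macrophages. Nonvascular NG2+/Iba1− cells are my presumptive precursors, and I'll check on extra sections that nearly all express PDGFRα.

With c as each group's Iba1+ share of NG2+/Ki67+ cells, I'll multiply the raw fold change by (1 − c_hypoxia)/(1 − c_air). I'll also tabulate both dividing populations per cubic millimeter by subfield. None of this will tell me whether new oligodendrocytes form.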